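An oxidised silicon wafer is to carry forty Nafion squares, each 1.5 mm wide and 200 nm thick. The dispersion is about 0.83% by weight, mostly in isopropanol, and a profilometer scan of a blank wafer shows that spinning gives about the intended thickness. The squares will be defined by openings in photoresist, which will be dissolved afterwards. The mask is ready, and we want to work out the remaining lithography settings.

Begin with resist 15–20 µm high. The reason follows from how the measured film forms.

Evaporation removes solvent and conserves polymer, so wet thickness = dry thickness / solids volume fraction.

For a dilute dispersion, volume fraction ≈ weight fraction × liquid density / polymer density. Densities near 0.8 and 2 g/cm³ give 0.0083 × 0.8 / 2 ≈ 0.0033. The 0.2 µm film therefore represents about 60 µm of liquid.

Now let that level fall. In a simple picture, a wall emerges when the level reaches its top, at a solids fraction of about dry thickness / wall height. A 2 µm wall, seemingly generous at ten times the film, emerges at 10% solids. So late in drying, the coating may persist as a sheet that tears away squares. A 20 µm wall emerges at 1%, while the liquid can still divide into separate pools.

This argument is plausible but establishes no minimum height, and the recommended range reflects a single laboratory's practice. Process a coupon, count lost or joined squares, and profile their centres and edges.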